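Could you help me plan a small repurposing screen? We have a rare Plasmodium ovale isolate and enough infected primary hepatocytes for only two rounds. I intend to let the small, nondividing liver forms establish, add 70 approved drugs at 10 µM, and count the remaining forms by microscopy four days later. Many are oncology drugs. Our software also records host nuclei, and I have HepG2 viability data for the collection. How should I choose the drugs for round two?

A damaged dormant parasite stays in an image count until it is cleared, and clearance appears to depend on a healthy hepatocyte. In P. vivax, toxic doses can consequently bring counts back up, hiding drugs that work at lower concentrations. Whether this holds for P. ovale is uncertain, so let your dilutions test it.

In round one, add a 1 µM well if you can, and aim for 40–50 forms per vehicle well. Judge toxicity from your own nuclei counts, because HepG2 results predict it poorly.

Carry two groups forward. The first comprises nontoxic drugs giving more than about 75% inhibition relative to your controls. The second comprises every drug that removes roughly a fifth of the nuclei or more, including those with no parasite reduction. Demanding inhibition from this group would eliminate exactly the drugs being masked.

In round two, run twelve threefold dilutions from 50 µM in duplicate. If cells are scarce, give the toxic group just 1 and 0.1 µM. Plot both counts, omitting toxic rebound points from the fit only. Expect most toxic drugs to be nonselective, and accept only reproducible inhibition without nuclei loss.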